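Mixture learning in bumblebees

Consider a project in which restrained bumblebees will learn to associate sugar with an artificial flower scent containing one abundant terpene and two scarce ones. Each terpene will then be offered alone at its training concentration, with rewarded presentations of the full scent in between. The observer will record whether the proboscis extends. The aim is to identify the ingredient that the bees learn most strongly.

Each record comes from an all-or-none decision, so memories of different strengths can earn the same score. Honeybees trained on limonene, myrcene and β-pinene, with one in tenfold excess, learn that one best. It alone matches the blend in initial tests at 1:1000, although all three match it later at the training dilutions. Either a strong puff is enough to release a response from a faint memory, or the intervening rewards teach the lesser ingredients: both are plausible accounts, and neither has the edge.

In bumblebees, similar masking is something to anticipate and check.

1. Find a weak dilution at which separate bumblebees can learn and discriminate every terpene. The honeybee value need not transfer.
2. Train two groups of about 30 on the scent, with identical rewards.
3. Test one group at training strength and the other at the common weak dilution, randomising terpene order.

If the weak test exposes differences that the stronger one misses, put it first in the main experiment. If training strength already separates the terpenes, use training strength.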